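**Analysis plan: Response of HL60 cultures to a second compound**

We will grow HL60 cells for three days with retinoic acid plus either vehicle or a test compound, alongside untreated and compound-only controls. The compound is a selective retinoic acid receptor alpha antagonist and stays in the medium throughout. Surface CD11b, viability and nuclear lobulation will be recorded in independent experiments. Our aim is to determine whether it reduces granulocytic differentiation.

The compound acts selectively on the nuclear receptor that starts the differentiation program. Surface staining and nuclear shape can jointly suggest a false block with the prenylation inhibitor L-778,123, which suppresses both while granulocytic mRNAs still rise. That situation requires transcript measurements and a washout, but receptor antagonism gives no reason to expect a separate defect in marker delivery or nuclear shaping.

We will therefore use the percentage of live cells positive for CD11b as the endpoint, comparing antagonist with vehicle within each experiment. A reproducible decrease, supported by fewer lobulated nuclei, will be reported as reduced differentiation.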